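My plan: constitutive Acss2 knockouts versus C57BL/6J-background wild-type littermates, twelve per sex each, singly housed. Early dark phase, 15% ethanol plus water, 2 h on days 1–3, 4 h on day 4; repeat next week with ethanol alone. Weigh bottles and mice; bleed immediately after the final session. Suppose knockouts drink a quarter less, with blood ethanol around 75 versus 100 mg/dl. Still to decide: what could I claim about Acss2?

My first thought is whether losing Acss2 could distort blood ethanol through metabolism. The enzyme converts acetate to acetyl-CoA, downstream of ethanol oxidation, so I wouldn't expect a large change in clearance. More importantly, intake is measured independently, and both readings fall by a quarter. Lower consumption explains the blood result without faster elimination, and their agreement argues against bottle leakage or body weight creating the difference.

Next I wonder whether the knockouts simply drink less of everything. That would require roughly a quarter less fluid intake generally, which the first week's water bottles should help reveal. I have no particular reason to expect it, although taste or caloric appetite could contribute, and I would need sucrose, saccharin and quinine comparisons before claiming ethanol specificity.

Provided the difference holds in g/kg, I could claim that constitutive Acss2 loss reduces voluntary binge-like ethanol intake and the resulting blood ethanol in this limited-access model. The wild types average above the conventional 80 mg/dl binge threshold and the knockouts just below it, so drinking is reduced but remains substantial. Because the deletion is lifelong and body-wide, I couldn't yet assign the effect to adult brain Acss2, histone acetylation or reward.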